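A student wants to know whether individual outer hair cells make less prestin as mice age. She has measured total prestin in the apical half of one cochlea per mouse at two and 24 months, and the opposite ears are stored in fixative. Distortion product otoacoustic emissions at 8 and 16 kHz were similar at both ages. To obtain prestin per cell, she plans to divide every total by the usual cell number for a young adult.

The right denominator follows from how each signal arises.

Total prestin equals cell number times mean prestin per cell. Therefore, the old-to-young ratio per cell equals the ratio of totals divided by the surviving fraction, S. Her plan sets S to one.

An emission, however, combines contributions from many cells, and depends on their condition, their position and the stimulus level. Survivors may sustain it, perhaps with help from more basal cells. One amplitude thus fits many values of S. In old mice with good hearing, S can be roughly a quarter to a half where emissions have barely changed. Loss can start apically, making her low and middle frequencies particularly poor guides.

It follows that S must be counted. She should label the opposite ears as whole mounts with phalloidin and myosin VI, and count outer hair cells in 100 micrometer fields spaced evenly across the assayed region. Then S = mean old density / mean young density, using the same strain and positions.

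If S were one half, her original calculation would make unchanged cells appear to have lost half their prestin. She cannot borrow that value, since the range rests on limited evidence and may differ in her strain.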